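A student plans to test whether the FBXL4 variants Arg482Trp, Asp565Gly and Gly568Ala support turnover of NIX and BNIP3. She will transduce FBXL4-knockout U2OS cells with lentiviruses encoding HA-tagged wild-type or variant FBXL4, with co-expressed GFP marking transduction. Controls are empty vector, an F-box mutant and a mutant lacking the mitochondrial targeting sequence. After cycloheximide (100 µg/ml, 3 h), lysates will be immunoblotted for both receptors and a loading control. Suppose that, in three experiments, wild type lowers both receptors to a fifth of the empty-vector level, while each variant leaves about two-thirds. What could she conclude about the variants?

I'll start with the size of the effect. Wild type removes 80% of the receptor signal and each variant removes about 33%, so the variants achieve roughly 40% of the wild-type reduction. The empty vector and the two disabled mutants show what failed rescue looks like.

Could there simply be less variant protein? Missense changes can destabilise a leucine-rich repeat protein, and GFP shows transduction without reporting FBXL4 abundance. But lentiviral expression usually exceeds endogenous levels, and the ligase acts catalytically, so I would expect a modest shortfall to matter little. It would probably take a severalfold deficit in all three. With the same vector and comparable GFP, such a deficit would itself most likely be a consequence of the mutations. That would explain why they support turnover poorly without overturning the finding, and probing the same lysates for HA would show it.

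I also wonder whether lower receptor levels really reflect turnover. A single cycloheximide endpoint combines starting abundance with subsequent decay, so it gives no half-life. Still, dependence on the F-box and mitochondrial targeting, if the controls behave as expected, would make degradation much the likeliest explanation.

I think she can conclude that all three variants are impaired in supporting NIX and BNIP3 turnover in these cells, behaving as partial loss-of-function alleles with some residual activity. Whether the defect lies in protein stability, ligase assembly or substrate recruitment is a follow-up question.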